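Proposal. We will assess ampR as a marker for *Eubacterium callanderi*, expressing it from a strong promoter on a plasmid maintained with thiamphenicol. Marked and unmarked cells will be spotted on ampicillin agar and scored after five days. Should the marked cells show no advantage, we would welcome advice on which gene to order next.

Review. The fallback assumes that a component which fails in one setting will fail in all. But resistance is measured for a gene, a drug and a medium together, and a negative doesn't say which to replace. Here you could abandon a usable ampR when only the plates needed changing.

In the related *E. limosum*, ampR fails on ampicillin agar but protects in broth, and on carbenicillin agar at roughly 15–25 µg/ml. The reason is unknown, so for your species this is only a suspicion.

Before ordering anything, titrate ampicillin and carbenicillin separately, on agar and in broth, at 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml. Look for doses that stop the control and spare the marked strain. If both stop at the same step, subdivide the interval below it. Confirm any window with fresh transformants beside a no-DNA control, and move to another gene only if neither drug gives usable selection.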